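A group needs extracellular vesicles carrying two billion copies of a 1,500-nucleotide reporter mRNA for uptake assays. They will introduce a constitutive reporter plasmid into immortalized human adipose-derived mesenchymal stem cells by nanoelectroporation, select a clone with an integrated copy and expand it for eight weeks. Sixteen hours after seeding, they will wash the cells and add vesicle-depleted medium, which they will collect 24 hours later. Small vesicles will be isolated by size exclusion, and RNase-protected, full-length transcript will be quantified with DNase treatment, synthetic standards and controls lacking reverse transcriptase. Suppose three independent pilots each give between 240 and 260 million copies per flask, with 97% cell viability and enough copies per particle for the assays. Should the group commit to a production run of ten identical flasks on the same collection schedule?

Ten flasks at the lowest pilot yield would give 2.4 billion copies, so production could fall about 17% below that level and still meet the target. The three pilots lie within 4% of 250 million. Ordinary variation is therefore unlikely to use up the margin, and a shortfall would require either a misleading measurement or a systematic difference between pilot and production.

Nanoelectroporation can briefly increase vesicle release and RNA loading, and that effect will be long gone after eight weeks. Sustained reporter expression can also burden cells or become silenced, and a 1,500-nucleotide message may enter small vesicles inefficiently. These would worry me if the yield were extrapolated from freshly transfected cells. But pilots of this procedure measure the expanded clone in the same collection window, so those effects are already included. With an integrated copy and steady yields, I have no reason to expect an abrupt decline.

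Are the counted copies the ones the group needs? DNase and the controls lacking reverse transcriptase address reporter DNA, while the full-length measurement excludes fragments. Size exclusion and RNase protection make free RNA an unlikely contributor, and 97% viability argues against much material from dying cells. Copies per particle are also sufficient, so the total is not spread across too many vesicles to be usable.

Scaling up could reduce the yield per cell if it meant denser cultures or longer collection, since cells take vesicles back up as well as releasing them. Ten identical flasks preserve the density, medium depth and timing, so that balance stays as it was in the pilots. Isolation is the one place where the larger volume could matter, because an overloaded column or an added concentration step could change recovery.

I expect about 2.5 billion copies and am fairly confident of clearing two billion. The group should commit to the ten flasks on the same schedule, keeping the load per column as it was in the pilots.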